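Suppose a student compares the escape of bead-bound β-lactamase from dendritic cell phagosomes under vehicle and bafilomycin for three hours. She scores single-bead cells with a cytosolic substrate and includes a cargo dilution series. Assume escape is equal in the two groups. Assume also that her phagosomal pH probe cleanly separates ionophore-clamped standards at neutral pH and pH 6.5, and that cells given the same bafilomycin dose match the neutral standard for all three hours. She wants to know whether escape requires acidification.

**Question 1. When can unchanged escape under bafilomycin mislead?**

It can mislead when treated phagosomes still acidify a little. In the mouse line MutuDC, 0.5 µM bafilomycin leaves a slight rise in pHrodo fluorescence and permits saporin escape, whereas ammonium chloride eliminates the escape readout. Whether the leftover acidity triggers escape or the weak base interferes in another way is unsettled. Laboratories do not all get this result, so you would normally try both drugs and measure pH in your own cells before claiming independence.

**Question 2. Does that concern apply to this student?**

It does not. Her standards separate, so her probe can see a mild drop. Her treated phagosomes stay at the neutral value, so there is no drop of that size to see. The measurement also covers the dose and the full duration of her escape assay. Within that resolution, bafilomycin has removed the very thing she is testing, and she has no need of an ammonium chloride group.

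**Question 3. How should she finish the analysis?**

She should make the ordinary comparison. First, she calculates the percentage of single-bead cells with converted substrate in each replicate. Next, she estimates the difference between bafilomycin and vehicle, with its uncertainty. She then uses her dilution series to find the smallest loss of cargo that produces a change larger than replicate scatter. This sets the limit of her claim, since a large fall in cargo can shift the responding fraction only slightly. Finally, she presents the pH time course and both standards beside the escape data.

She should conclude that acidification is dispensable for escape in these cells, within the sensitivity of her assay.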